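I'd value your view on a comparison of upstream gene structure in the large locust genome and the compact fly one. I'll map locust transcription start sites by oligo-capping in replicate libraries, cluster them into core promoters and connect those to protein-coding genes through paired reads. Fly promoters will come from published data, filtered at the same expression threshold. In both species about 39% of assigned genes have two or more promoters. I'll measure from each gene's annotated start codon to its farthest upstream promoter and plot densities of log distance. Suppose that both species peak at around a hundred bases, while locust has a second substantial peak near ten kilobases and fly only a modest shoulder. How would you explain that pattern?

Your measurement is a genomic distance, so it includes both the 5′ untranslated sequence and any introns within it. Genes that start transcription in the same exon as the start codon should give around a hundred bases in either species, because leader length scales little with genome size. Genes with an upstream noncoding exon or a distant alternative promoter add at least one intron, and introns can expand enormously.

I would consider whether incomplete locust gene models place the start codon too far downstream, adding spurious distance. That will affect some genes, but a substantial peak would require widespread errors, and you can check it among genes with complete, conserved N-termini. Misassigned promoters are less worrying because paired reads link them to their transcripts. Choosing the farthest promoter favours genes with more of them, but the matching 39% argues against a large imbalance.

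The likeliest explanation is expansion of introns in locust 5′ regions, plausibly through transposable element accumulation. Both insects retain a compact class of genes, while the intron-containing class forms a shoulder in fly and stretches into a separate ten-kilobase peak in locust. This reflects wider spacing, without implying longer mature leaders or more complex regulation. Splitting genes by whether an intron precedes the start codon should largely separate the peaks.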